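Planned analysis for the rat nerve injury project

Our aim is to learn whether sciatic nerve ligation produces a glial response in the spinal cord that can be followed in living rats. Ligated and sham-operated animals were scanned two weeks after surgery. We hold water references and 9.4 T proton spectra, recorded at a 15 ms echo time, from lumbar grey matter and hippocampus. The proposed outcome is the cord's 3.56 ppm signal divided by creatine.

Put glycine alongside myo-inositol in the sequence-matched basis before fitting any animal. Their signals overlap within a typical cord linewidth, so the proposed outcome would mix a neurotransmitter with the intended glial marker. Glycine appears to be the larger contributor in mouse lumbar grey matter. That evidence is narrow, and its relevance to injured rats needs testing.

To test it, fit each spectrum through 4.2 ppm with and without glycine, and inspect the residuals between 3.45 and 3.65 ppm. A clear benefit in cord, with little in hippocampus, supports a substantial spinal contribution. Add phantoms and a few scans near a 30 ms echo time, where coupling should suppress myo-inositol while glycine persists.

Tabulate, by group, how many estimates have Cramér-Rao bounds within about 15%. Myo-inositol may be the compound that mostly fails, in which case its change remains undetermined. Compare ratios only after establishing that creatine/water is stable.

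Assign an increase to myo-inositol only when its other resonances, including 4.06 ppm, increase too. Assess the glial response itself by staining astrocytes and microglia.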